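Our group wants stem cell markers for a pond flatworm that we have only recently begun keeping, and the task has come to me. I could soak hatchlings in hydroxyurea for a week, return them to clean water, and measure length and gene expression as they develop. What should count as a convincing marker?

Most people would wait for the hatchlings to lengthen and then pick genes that had fallen and bounced back. But lengthening wouldn't prove that division had resumed. Juvenile *Fasciola hepatica* grow within three days of ending a week in 25 mM hydroxyurea, while their EdU-labelled nuclei stay sparse. I have no idea whether my species does the same, so I need to look.

First I'll make sure untreated hatchlings take up EdU and see whether their *nanos* and *ago-2* counterparts are plausible markers. Then I'll measure those transcripts and 24-hour labelling at washout, three days later and seven days later, always beside untreated animals of equal age.

If both recover, I can require a rebound. If both stay low, I'll try less drug and repeat the measurements, with no guarantee of finding a reversible dose. If the transcripts persist without labelling, I'll give up the drug filter. Whichever happens, I'll call a gene a marker once its in situ signal overlaps a 24-hour EdU pulse in untreated animals.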